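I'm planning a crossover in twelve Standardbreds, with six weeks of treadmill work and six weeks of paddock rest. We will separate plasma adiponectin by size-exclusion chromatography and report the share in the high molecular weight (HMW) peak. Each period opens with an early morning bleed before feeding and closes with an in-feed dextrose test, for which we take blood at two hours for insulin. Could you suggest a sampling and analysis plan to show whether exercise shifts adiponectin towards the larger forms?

Most people would run the spare two-hour plasma through the column and compare it with the opening bleed. That would make both periods look beneficial even if neither did anything. The dextrose meal itself raises HMW adiponectin, typically by a fifth to a half, while total adiponectin barely moves. The HMW share is therefore already higher in the tube, whichever instrument reads it.

Add a bleed before the dextrose:

1. Remove hay and concentrates at least three hours before every opening and closing visit, keeping the routine identical.
2. On test days, collect blood immediately before offering the bucket. Use it for HMW and total adiponectin, plus baseline insulin and glucose.
3. Collect the two-hour sample for insulin and glucose, by catheter or a second needle.
4. Calculate each horse's change in pre-meal HMW share over each period, then compare exercise with rest within horses.

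Don't count on the crossover to cancel the meal's effect. That assumes exercise leaves the rise unchanged, and you would still lack resting values at the end of each period.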